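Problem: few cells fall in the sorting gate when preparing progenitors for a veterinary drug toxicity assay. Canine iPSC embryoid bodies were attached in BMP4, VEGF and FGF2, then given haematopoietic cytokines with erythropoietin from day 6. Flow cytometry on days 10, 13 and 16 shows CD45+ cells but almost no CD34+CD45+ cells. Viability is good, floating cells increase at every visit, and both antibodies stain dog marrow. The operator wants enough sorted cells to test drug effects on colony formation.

Likely cause: all three samples were taken after the progenitors had gone. Under these conditions, dog CD34+CD45+ cells show up around days 6–7, alongside the first round cells and the addition of cytokines. They may be undetectable by day 9 while CD45+ cells persist. The growing suspension becomes largely erythroid, so waiting longer or raising cytokine doses is the wrong first response.

Remedy: start fresh cultures and aim to sort seven days after plating. Stain spare wells every day from day 5 through day 9, examining the suspension and attached layer separately. For each day, multiply the viable count by the proportion positive for both markers, and adopt the day giving the most cells per well. This check matters because the timing has not been established across lines.

Retain suspended cells during the day 6 feed, and pool both fractions unless your staining argues otherwise. Meet the assay's cell requirement by plating more wells.

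Verification: score untreated methylcellulose cultures after 14 days. Expect mainly small erythroid colonies. Drug responses will describe primitive-like progenitors and may not represent adult marrow.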